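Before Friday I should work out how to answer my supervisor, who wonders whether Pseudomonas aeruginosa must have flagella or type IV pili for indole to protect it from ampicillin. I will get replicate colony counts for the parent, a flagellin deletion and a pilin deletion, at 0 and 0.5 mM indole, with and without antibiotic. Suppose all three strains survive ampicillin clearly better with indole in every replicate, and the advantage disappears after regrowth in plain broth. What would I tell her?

These numbers come from spotting dilutions of a culture on agar and counting, a day later, the cells that managed to found colonies. The antibiotic-free plate tells me how many could grow at that indole level. The ampicillin plate tells me how many of those withstood the drug. Each pair thus gives one survival fraction, for one strain at one concentration.

That last part makes me pause. I know that P. aeruginosa mutants lacking the efflux genes oprM or mexB, or the β-lactamase gene ampC, are unprotected on ampicillin agar at one indole concentration and protected at another. A lone dose can make a dispensable gene look required. If either of my deletions failed to respond, I would have to retest it with less and more indole, beside the parent and antibiotic-free controls.

But in the case I am supposing, neither fails. The mistake starts from a negative result, and I would have none. A strain without flagellin that is protected at 0.5 mM has shown that protection can happen without flagellin. The same goes for pilin. Results at other doses could not take that away.

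So the routine analysis is all I need:

1. I will convert each count to colony-forming units per millilitre, using the dilution and spot volume.
2. I will divide the ampicillin value by the antibiotic-free value for each strain, replicate and indole level.
3. I will compare each strain's fraction at 0.5 mM with its own fraction at zero, using the detection limit wherever a spot is empty.
4. I will plot the paired fractions so that she can see the rise in every replicate.

She asked whether the structures are indispensable, so I needn't estimate how much either contributes. With those results, I will tell her on Friday that neither is strictly required on its own, and close the question without more plates.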